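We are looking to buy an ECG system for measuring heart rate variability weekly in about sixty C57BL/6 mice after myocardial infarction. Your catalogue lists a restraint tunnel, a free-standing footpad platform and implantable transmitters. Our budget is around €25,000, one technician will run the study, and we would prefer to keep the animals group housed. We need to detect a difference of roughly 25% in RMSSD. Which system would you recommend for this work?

I would choose the restraint tunnel, but check your strain first. Restrained C57BL/6 mice can have so little variability that infarction barely lowers RMSSD, whereas C57BL/6 × 129 F1 hybrids tend to have more to lose. This varies between laboratories, so trial both after habituation before buying, and switch if hybrid RMSSD is severalfold higher. If committed to C57BL/6, pilot infarcts against shams.

The tunnel preserves group housing, avoids implant surgery and usually gives steadier contact than the platform. At twenty minutes each, sixty mice take twenty hours weekly, so request a quote for two to four stations with analysis software.

Assuming a between-animal coefficient of variation of 30%, detecting 25% requires about 24 mice per group for 80% power at 5% significance. Sixty supports two groups with modest losses, but about half of infarcted hybrids may die, so allow roughly 55 for infarction plus 24 shams.

The platform is preferable if restraint is poorly tolerated, although movement costs usable data. Telemetry gives the best resting measurements, but may also show no change in C57BL/6, and equipping sixty mice would far exceed €25,000.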